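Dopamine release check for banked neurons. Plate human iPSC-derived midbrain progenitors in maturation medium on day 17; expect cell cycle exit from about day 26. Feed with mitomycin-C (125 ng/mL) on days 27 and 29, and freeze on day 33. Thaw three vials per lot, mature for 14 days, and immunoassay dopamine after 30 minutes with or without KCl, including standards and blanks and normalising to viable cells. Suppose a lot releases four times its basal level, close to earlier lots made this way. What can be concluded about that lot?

KCl depolarises neurons and opens voltage-gated calcium channels, so a rise over basal dopamine indicates that the cells make the transmitter, store it and release it on stimulation.

Mitomycin-C crosslinks DNA, which raises the question of whether it has harmed the neurons as well as the dividing cells. However, the dose is low (roughly 0.4 μM) and is given after most cells should have left the cycle, when they are much less sensitive to crosslinks. Cell loss is allowed for by normalising to viable cells, and the basal wells, stimulated wells and earlier lots all had the same treatment. To upset the comparison, the drug would have to impair this lot more than the others, and a matching response after two weeks of further culture gives no sign of that.

The lot contains functional dopamine-releasing neurons after thawing and 14 days of maturation. Its fourfold evoked release is consistent with previous production, and it passes this check.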